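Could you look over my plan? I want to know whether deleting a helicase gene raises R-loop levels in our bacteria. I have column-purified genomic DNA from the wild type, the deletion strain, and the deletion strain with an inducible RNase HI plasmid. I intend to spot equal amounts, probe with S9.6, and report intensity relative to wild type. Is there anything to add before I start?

Yes, add a pair of digests for every preparation. The RNase A in column kits prefers single strands, so double-stranded RNA can reach your membrane, where S9.6 will detect it. Your plasmid control cannot expose this, because the RNA may be most plentiful in an R-loop-prone strain and decline when RNase HI is induced.

1. Put about 300 ng of each DNA into each of two tubes containing RNase III buffer.
2. Give both tubes about 2 units of RNase III, which cuts RNA duplexes. Give the second tube RNase H as well.
3. Incubate for three hours at 37°C, extract with phenol/chloroform, and precipitate with ethanol.
4. Spot half of each on the same membrane and probe.
5. Subtract the second spot from the first, and compare strains on that value.

Each strain needs its own subtraction, since carryover varies among them. If a second spot remains clearly visible, digest longer or use more enzyme, and never score the leftover as hybrid. Once you have these differences, a drop upon induction does support your case.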